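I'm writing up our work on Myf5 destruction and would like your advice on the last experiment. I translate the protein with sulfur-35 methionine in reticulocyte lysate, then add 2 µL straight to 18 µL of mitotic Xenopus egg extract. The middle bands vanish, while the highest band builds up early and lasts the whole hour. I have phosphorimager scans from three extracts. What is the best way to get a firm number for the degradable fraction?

Direct addition may understate it. The lysate can phosphorylate Myf5 in advance, hurrying it toward a hyperphosphorylated form that resists destruction. Treat part of your translation with alkaline phosphatase beads for 30 minutes at 37°C, enough to leave just the fastest band. Desalt this and an untreated part on spin columns, which also removes the beads, and run both in one extract. Sum all bands and normalize to time zero. The supporting evidence is narrow, so let this comparison decide. If less treated protein survives, report the degradable fraction from that preparation.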